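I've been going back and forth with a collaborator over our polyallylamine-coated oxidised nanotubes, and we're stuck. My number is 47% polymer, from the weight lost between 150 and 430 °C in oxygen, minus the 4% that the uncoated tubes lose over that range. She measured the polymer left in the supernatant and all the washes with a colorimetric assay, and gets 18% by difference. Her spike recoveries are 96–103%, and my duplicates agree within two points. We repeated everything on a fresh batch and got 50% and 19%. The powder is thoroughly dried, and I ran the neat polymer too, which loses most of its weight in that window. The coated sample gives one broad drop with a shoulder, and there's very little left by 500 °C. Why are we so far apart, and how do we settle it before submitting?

Her 18 to 19% is probably closer. The coating likely makes the tubes burn earlier in oxygen, so you're counting carbon as polymer. The shoulder and near-empty pan at 500 °C fit this, and separate controls cannot correct for it.

1. Check whether you added enough polymer for 47%, which requires 0.89 g bound per gram of tubes. At 18%, it's 0.22 g.
2. Get CHN analysis on coated tubes, bare tubes and neat polymer as the deciding test, using the same basis throughout (free amine or hydrochloride). From their nitrogen percentages, polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).
3. For supporting evidence, run all three under nitrogen at 10 °C/min to 600 °C, correcting for polymer char and bare tube loss. Bound polymer may char differently, so check the result against CHN.

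If the nitrogen content supports her value, report those two results and present the oxygen TGA only as qualitative evidence of coating and altered thermal stability.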